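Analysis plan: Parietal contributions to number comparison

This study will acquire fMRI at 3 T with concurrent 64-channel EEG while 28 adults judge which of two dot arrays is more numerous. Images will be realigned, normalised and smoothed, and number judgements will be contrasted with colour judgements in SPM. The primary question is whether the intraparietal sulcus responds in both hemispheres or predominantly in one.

No activation map will be interpreted until we have established that both sulci entered the analysis. EEG equipment can darken images locally, probably because of the cables. SPM's default retains only voxels above 80% of global mean intensity throughout a participant's scans, and the group test uses only voxels retained in everyone. A single darkened dataset could therefore mimic lateralisation, and neither a looser statistical threshold nor regional averaging of the contrasts would repair it.

1. We will display all first-level masks and the group mask on the anatomy and tabulate the included proportion of each sulcus.
2. We will review every mean functional image against the mask gaps and the recorded cable position. Where coverage and intensity are intact throughout the sample, we will go straight to step 6.
3. If excluded cortex retains signal, we will compute each participant's normalised, smoothed mean, M, and the average across participants, G. Every smoothed volume will be multiplied by that participant's voxelwise map C = G / M, with C set to 1 where M is near zero.
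4. We will refit the individual and group models and repeat the coverage table. Because rescaling cannot remove a reduction common to all participants, remaining gaps will be addressed by refitting with a lower intensity threshold and an explicit brain mask.
5. We will regress regional contrast estimates on regional attenuation, 1 − M / G. An association will be reported as possible residual artefact, and its absence as limited reassurance. This check is needed because support for rescaling is slight, with no established advantage over altering the mask.
6. We will compare temporal signal-to-noise ratio between hemispheres, since rescaling does not improve it. Lateralisation will then be assessed by a paired test of homologous regions with matched coverage.

A sulcus lacking recoverable signal will be reported as not assessable, and no lateralisation claim will follow.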